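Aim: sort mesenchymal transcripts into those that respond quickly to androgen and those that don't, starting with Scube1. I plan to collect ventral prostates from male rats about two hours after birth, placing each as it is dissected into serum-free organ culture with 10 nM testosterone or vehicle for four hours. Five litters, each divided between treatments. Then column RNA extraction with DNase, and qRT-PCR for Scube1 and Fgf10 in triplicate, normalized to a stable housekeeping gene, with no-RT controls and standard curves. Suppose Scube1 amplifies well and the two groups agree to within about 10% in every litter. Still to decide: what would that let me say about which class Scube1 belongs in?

Agreement within 10% across five split litters would be a convincing lack of difference between the cultures. To count as a lack of response, though, it needs a vehicle group that is really unstimulated. Male rats have a testosterone surge in the first few hours after birth, on top of their fetal exposure, so I would be dissecting near its peak. Both groups would start with occupied androgen receptors and with rapidly responding transcripts already shifted.

Would four hours in vehicle undo that? Hormone has to leave the tissue, receptor-bound dihydrotestosterone dissociates over hours, and any induced mRNA then has to decay. Vehicle explants could easily remain close to fully stimulated, leaving 10 nM testosterone little to add. A fast responder with a reasonably stable message would look just as flat as an indifferent gene. Flat Fgf10 would be equally ambiguous, and the PCR controls cannot tell me whether the tissue had room to respond.

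I need a low-androgen baseline. I could use the ventral mesenchymal pad from newborn females, or preculture male prostates without androgen for roughly one to two days before the four-hour treatment. Either way, I should include a known direct androgen target, such as Fkbp5, and confirm that it rises.

As planned, I could say only that added testosterone did not change Scube1 over four hours in recently androgen-exposed tissue. Scube1 would remain unclassified.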